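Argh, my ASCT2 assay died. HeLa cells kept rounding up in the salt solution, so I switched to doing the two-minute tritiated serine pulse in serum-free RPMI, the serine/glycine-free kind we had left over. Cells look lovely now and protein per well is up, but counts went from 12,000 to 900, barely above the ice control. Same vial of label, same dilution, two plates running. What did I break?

Almost certainly the RPMI is outcompeting your label. Serine/glycine-free RPMI normally still has about 2 mM glutamine, a preferred ASCT2 substrate, at many times its Km. Even glutamine-free versions contain roughly 0.4 mM asparagine and 0.17 mM threonine, which also compete. Your cells and label are probably fine.

Go back to an amino acid-free buffer and fix the rounding separately. These are the likely causes, in order:

- The salt solution may lack calcium and magnesium, which cells need to stay attached. Try 137 mM NaCl, 5 mM KCl, 1 mM CaCl2, 1 mM MgCl2, 10 mM glucose and 10 mM HEPES at pH 7.4.
- The pH or osmolality may be off. Bicarbonate buffers turn alkaline on the bench, so use HEPES, and aim for about 290 to 300 mOsm/kg.
- The washes may be too long, cold or rough. Use buffer at 37°C, pipette down the wall and handle a few wells at a time so that none dry out.

Keep the cells in growth medium until the last moment, give two or three quick warm washes, and pulse for two minutes. Stop with three ice-cold washes, also containing calcium and magnesium. Avoid a long starvation step, because ASCT2 is an exchanger and needs internal amino acids to drive uptake. If the cells still lift, coat the wells with poly-D-lysine.

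One plate will confirm it. Compare the new buffer, that buffer plus 2 mM glutamine, and your RPMI in triplicate, with ice controls. Counts should recover in plain buffer and collapse in the other two. Count an aliquot of each pulse mix too, so that if all three stay low you can see whether the label went in. A few wells with choline chloride replacing NaCl will give you the sodium-dependent component, which includes ASCT2.

The two RPMI plates will need repeating, as the signal is too close to background to correct for competition.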